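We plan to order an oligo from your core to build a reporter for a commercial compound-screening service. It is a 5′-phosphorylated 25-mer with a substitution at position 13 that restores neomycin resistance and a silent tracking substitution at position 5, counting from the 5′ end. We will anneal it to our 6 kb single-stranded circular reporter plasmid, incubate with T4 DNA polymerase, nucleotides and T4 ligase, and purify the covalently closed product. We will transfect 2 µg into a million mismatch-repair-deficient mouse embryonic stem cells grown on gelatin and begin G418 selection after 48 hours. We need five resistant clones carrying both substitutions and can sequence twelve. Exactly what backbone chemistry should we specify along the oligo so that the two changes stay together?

My first thought is that ordinary DNA should do, but position 5 is close to an end, so I want to see whether I could get resistant clones that have lost the tracking change.

If this oligo were transfected on its own, nucleases could trim its 5′ end while sparing position 13, and protective chemistry might matter. Here, however, it is extended and ligated in a tube, and only covalently closed product is purified for transfection. The cells should encounter no oligo ends to trim.

Could the tracking change disappear before closure? T4 DNA polymerase has no 5′-to-3′ exonuclease and essentially does not displace strands, so it should stop when it comes around to the phosphorylated end. Its proofreading exonuclease works from the other direction, but 25 − 13 = 12 paired bases lie beyond the nearer mismatch, and nucleotides favour extension. The four paired bases before position 5 should allow ligation, and poor ligation would mainly cost yield because unclosed molecules are removed.

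Inside the cell, I have a heteroduplex with both changes on one strand, 13 − 5 = 8 bases apart. Mismatch repair is the main system that would rewrite them, and these cells lack it. Glycosylases could still act on particular mispairs, such as G:T, but I would expect some loss at worst, and protecting the oligo ends would not prevent it. Integration is unlikely to break the plasmid between such close sites, and a break there would usually destroy resistance anyway. Replication should then copy both changes together.

I also wonder whether resistance could arise without the oligo strand. Spontaneous reversion should be far rarer than delivery of an already corrected strand. Conversely, integrated copies derived from the original strand could give mixed sequencing traces, but those would not mean that the changes had separated.

I would specify an ordinary phosphodiester DNA backbone throughout, with the planned 5′ phosphate and a free 3′ hydroxyl, and no phosphorothioates or locked nucleotides. I am confident in that choice, and I expect most resistant clones to carry both substitutions, so twelve should very likely supply your five.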